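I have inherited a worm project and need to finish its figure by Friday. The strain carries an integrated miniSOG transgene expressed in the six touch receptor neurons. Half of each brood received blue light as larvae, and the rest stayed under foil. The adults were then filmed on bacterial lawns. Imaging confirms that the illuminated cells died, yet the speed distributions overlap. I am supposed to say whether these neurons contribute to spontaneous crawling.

Every worm in these videos carries the transgene. That matters because miniSOG in touch neurons can impair crawling without illumination, so my groups might match because both are slow. Neither proof of cell death nor more videos of them would settle it.

I need background-matched noncarriers beside the carriers, each with and without light, and a mec-4 loss-of-function mutant to show that I can detect slowing. I will use undisturbed hermaphrodites on food, since the lethargy fades off food and mutant males stay active. They can settle for 30 minutes before a 15-minute recording.

My first calculation will be dark carrier speed minus dark noncarrier speed, with a confidence interval accounting for plate and day. Labs differ on whether this defect appears, so I must measure our line.

If dark carriers lag, Friday's figure cannot call the neurons dispensable. The insertion itself could be responsible, so I would try an independent line. If both carrier groups match noncarriers while the mutant is slow, I have a meaningful negative result.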